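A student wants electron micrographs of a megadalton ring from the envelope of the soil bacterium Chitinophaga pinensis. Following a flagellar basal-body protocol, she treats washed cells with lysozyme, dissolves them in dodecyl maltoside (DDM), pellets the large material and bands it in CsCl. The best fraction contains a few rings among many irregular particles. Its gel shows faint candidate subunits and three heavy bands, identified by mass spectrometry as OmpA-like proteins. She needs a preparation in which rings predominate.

The three contaminants share a peptidoglycan-binding domain. Lysozyme applied to intact cells probably left wall fragments that tie them into particles large enough to accompany the rings through any repeated banding.

Digest the wall once it is exposed. Lyse in 1% DDM, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in buffered DDM with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C. Pellet again before CsCl, leaving the freed proteins in the supernatant. Because the evidence is qualitative and from one species, compare both orders on a split sample.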